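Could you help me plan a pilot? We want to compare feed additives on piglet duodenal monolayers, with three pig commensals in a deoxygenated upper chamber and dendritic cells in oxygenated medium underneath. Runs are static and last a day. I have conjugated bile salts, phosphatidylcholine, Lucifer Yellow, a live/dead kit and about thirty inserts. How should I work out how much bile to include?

Most people would first check that bile and bacteria are each tolerated separately. That could eliminate your best condition, because under hypoxia each can destroy a monolayer that survives both together.

Instead, run 0, 2, 4 and 8 mM bile salts (4:1 with phosphatidylcholine), with and without commensals, keeping dendritic cells and hypoxia throughout. Pick the dose nearest fasting levels, provisionally 4 mM, whose inoculated wells match bile-free sterile wells for viability and leakage. Let the single-component wells fail. Evidence for this protection is narrow, so confirm it for each piglet line.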